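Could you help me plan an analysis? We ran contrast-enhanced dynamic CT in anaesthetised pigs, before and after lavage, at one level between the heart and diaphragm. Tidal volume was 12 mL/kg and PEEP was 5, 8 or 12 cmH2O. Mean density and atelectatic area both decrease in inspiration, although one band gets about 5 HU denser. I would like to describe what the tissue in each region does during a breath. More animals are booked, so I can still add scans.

Your priority should be to measure how density varies just above and below that level. In pigs it typically climbs about 3 HU for each millimetre towards the hila, even though injured lungs collapse basally. Inspiration pushes this denser lung caudally into your plane. Simple frame subtraction therefore tends to understate a fall, and it can produce a small false rise.

Here is what I would do with the remaining animals.

First, record three contiguous slices simultaneously with the ventilator running, because a hold can recruit lung and alter the gradient. Add expiratory and inspiratory volume scans at every PEEP, before and after lavage.

Second, remove large vessels and bronchi with one consistent rule. Fit inspiratory mean HU against position to get the slope g, counting cranial as positive. Look carefully at its sign, as laboratories have had mixed results and your preparation may differ.

Third, deformably register each expiratory volume to its inspiratory partner. Inspect the match and extract the slice's mean caudal travel, d. Treat the ventral, middle and dorsal thirds separately. Expect most movement in the middle and dependent thirds before lavage, and in the middle third afterwards.

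Fourth, compute tissue change = observed change − g × d, using inspiration minus expiration. Should your odd band have a slope of 3 HU/mm and travel 4 mm, its +5 HU would become −7 HU. I would hold off giving that rise a physiological explanation.

Finally, test the correction, which lacks direct validation, by comparing tracked-tissue and fixed-plane changes within the volume scans.

For the pigs already finished, describe the decreases in density and atelectasis as fixed-plane values that are probably conservative. Flag small inspiratory rises in density or blood fraction as possible artefacts.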